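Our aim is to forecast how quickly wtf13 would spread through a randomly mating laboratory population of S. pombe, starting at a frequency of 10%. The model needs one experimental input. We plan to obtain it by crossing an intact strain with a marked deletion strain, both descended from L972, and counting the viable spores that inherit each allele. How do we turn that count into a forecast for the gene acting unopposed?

Begin with how the count arises. Meiosis gives wtf13 to half the spores, and its own antidote protects them. Let s be the relative survival of the other half. The share of viable spores carrying wtf13 is then T = 1/(1 + s), so s = (1 − T)/T.

However, s has two sources. Some supposedly isogenic stocks carry wtf18-2, a spontaneous antidote-only allele that protects any spore inheriting it. Let q be the fraction of deletion spores that receive this allele, and let e be the chance of escaping death without it. Treating protection as complete gives s = q + (1 − q)e.

The forecast needs e, and the count supplies it only when q is zero. In that case, T is nearly nine tenths and e is roughly 1/9. With wtf18-2 in the driver parent alone, T is about three quarters and s is about 1/3. With it in both parents, q is 1 and T is about half, so e disappears from the equation. Counting more spores cannot recover it.

The procedure must therefore make q zero.

1. Amplify wtf13 and its closest antidote-only paralogs from the two actual parents with unique flanking primers, and Sanger-sequence the whole genes.

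2. Align them to the reference and the driver, examining the last exon for driver-like tracts, repeat counts and C-terminal residues.

3. Delete wtf18-2 from any parent carrying it. Reference wtf18 can stay.

4. Cross the strains, measure T, and calculate e = (1 − T)/T.

5. At driver frequency p, heterozygous matings make up 2p(1 − p) of the total and each loses a fraction (1 − e)/2 of its spores. Assuming no other fitness differences, the next frequency is p/[1 − p(1 − p)(1 − e)].

For p = 0.10 and e = 1/9, this gives 0.10/0.92, or about 0.109, whereas a fully suppressed cross would predict no spread. Iterate the formula using the estimate from parents free of wtf18-2.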